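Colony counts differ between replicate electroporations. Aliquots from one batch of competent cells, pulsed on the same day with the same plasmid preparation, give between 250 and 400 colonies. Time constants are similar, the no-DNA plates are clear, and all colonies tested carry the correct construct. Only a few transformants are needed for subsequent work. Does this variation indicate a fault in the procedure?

No, 250 to 400 colonies is normal agreement for replicate electroporations. Differences of about twofold are routine, even within one batch of cells, because small variations in thawing, pipetting, the delay before adding recovery medium and spreading all add up. Similar time constants, clear no-DNA plates and correct constructs show that the procedure is working.

There is no need to repeat or optimize anything. Pick two or three verified transformants, streak them to single colonies on selective medium, freeze stocks in 15 to 20% glycerol at −80 °C, and carry on with the next step.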